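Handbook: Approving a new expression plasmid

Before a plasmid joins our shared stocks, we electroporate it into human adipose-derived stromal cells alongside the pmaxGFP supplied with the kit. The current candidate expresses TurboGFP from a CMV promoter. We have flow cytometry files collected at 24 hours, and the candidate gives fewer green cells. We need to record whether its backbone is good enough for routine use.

These percentages come from counting cells that outshine autofluorescence, so weak expressers go uncounted. Replacing pmaxGFP's reporter with its close relative TurboGFP lowers both brightness and percent positive, which can make a sound backbone look poor.

1. Move the candidate's exact reporter, including its translation start context, into the kit backbone. This matters most, because it removes the control's reporter advantage. Keep its position in the message the same, since position affects expression.
2. Electroporate equimolar candidate (A), recloned control (B) and original pmaxGFP (C). Include a nonfluorescent plasmid to set the gate.
3. Repeat on separate days, because culture conditions can shift results twofold.
4. Calculate A/B and B/C within each day, for percentage and intensity. These isolate the vector and reporter effects, respectively, whereas A/C mixes them.
5. Judge the backbone on A/B. If A matches B and both trail C, the insert explains the gap. If A trails B, test the promoter and intron first.

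Evidence on the reporter effect is limited, so rely on your own B/C for its size.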